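Whatever you find inside a cell is what came in, less what went out. Consider measuring uridine uptake by mass spectrometry. You block unwanted transporters to quieten the background, and the control cells end up with more uridine. Possibly the blocker traps it inside, including the cells' own. A treatment chosen for its effect on entry may be changing exit too.

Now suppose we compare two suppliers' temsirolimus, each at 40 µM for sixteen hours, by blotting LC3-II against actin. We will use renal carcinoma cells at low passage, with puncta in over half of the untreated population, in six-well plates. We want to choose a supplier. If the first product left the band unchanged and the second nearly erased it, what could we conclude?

Read LC3-II for uridine, and lysosomal degradation for the route out of the cell. The transport blocker may obstruct an exit, but our drug can speed one up, so its signal errs downwards. Rank these products by band strength and we may buy the inactive one.

With high basal autophagic flux, a working mTOR inhibitor can clear LC3-II faster than the cells replace it. That makes the second product the likelier to be active, but this behaviour isn't established for every line. So first find the direction with a trusted batch, taking limits from three or more independent runs. Then test each product with and without 40 µM chloroquine, including vehicle and chloroquine alone, and check viability. If the reference lowers LC3, quarantine and retest the first product. Accept the second only if its band and puncta fall within the reference range, it abolishes phospho-S6 by itself, and chloroquine stops the band from fading.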